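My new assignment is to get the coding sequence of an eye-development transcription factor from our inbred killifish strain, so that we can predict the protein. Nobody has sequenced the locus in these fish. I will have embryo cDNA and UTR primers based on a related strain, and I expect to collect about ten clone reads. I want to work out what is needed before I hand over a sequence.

Ten matching clones would tempt me to stop, but they would all have passed through the same forward primer. Inbreeding does not guarantee one sequence. At PEP1 in the Arabis alpina accession Dor, a duplicated first exon gives two, and the forward primer decides which wins. That has not been shown for my gene, but with no genomic sequence, one extra PCR is worthwhile.

I will set up two tubes with identical cDNA and reverse primer. One gets the planned forward primer, and the other gets one just upstream of the start codon, my best guess at a shared site. Then I will Sanger sequence both products directly, reading back from a downstream exon through the first codons.

If the traces are clean and agree, I will hand over the sequence as provisional. If they differ or show mixed peaks, I will clone both, count them separately and keep the oddities. I will then sequence the locus with about 10 kb upstream, to distinguish separate copies from splice variants before I predict any protein.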